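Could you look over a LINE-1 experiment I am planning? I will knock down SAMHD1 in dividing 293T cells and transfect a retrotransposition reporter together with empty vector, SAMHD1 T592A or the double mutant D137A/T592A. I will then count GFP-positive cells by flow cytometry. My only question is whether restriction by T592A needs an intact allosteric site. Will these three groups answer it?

Yes, they will. D137A causes trouble when it stands for "no dNTP depletion". Despite its reported defects as a purified protein, it partly lowers dNTPs when overexpressed in cycling, SAMHD1-knockdown 293T cells. Labs disagree on this, so a claim about depletion would need your own dNTP measurements and D207N as the hydrolase-dead control.

Your question concerns the allosteric site itself and assumes nothing about dNTP levels. Run three independent transfections and confirm similar expression by blot. If adding D137A removes restriction, conclude that the intact site is needed. Go ahead with your three groups.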